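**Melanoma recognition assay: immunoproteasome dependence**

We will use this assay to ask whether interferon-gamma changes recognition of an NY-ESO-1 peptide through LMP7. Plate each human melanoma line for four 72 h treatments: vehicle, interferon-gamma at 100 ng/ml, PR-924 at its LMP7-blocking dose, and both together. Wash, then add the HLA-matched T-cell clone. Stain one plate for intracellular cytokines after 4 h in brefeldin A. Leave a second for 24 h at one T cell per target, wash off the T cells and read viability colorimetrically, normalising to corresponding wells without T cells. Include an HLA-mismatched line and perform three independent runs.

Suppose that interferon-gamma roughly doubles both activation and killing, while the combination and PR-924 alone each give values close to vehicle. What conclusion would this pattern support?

This pattern would support the conclusion that interferon-gamma increases recognition of the NY-ESO-1 peptide through LMP7 activity, most likely because immunoproteasomes generate more of the epitope. Baseline recognition needs little or no LMP7 activity.

The key comparison is the effect of interferon-gamma with and without inhibitor. It doubles the response when LMP7 is active and adds almost nothing when LMP7 is blocked. Interferon-gamma also raises HLA class I and peptide transport, but if those changes were sufficient, the combination should have stayed well above vehicle.

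Could 72 h of PR-924 simply be killing the melanoma cells? To explain the result, it would have to remove or damage enough targets to halve T-cell stimulation. Yet cells given PR-924 alone stimulate the clone normally and are killed normally, which argues against general toxicity at this dose. Killing is also normalised to identically treated wells without T cells, so loss caused by the drug is not scored as T-cell killing. Those same wells would reveal any substantial loss peculiar to the combination. Toxicity is therefore an unlikely explanation, and washing before co-culture limits exposure of the T cells themselves to the inhibitor.

The two readouts reinforce each other. Cytokine staining at 4 h measures T-cell activation without relying on a viability dye, while the 24 h plate shows that the extra activation translates into target loss. The mismatched line should remain at background in both, confirming that the response is HLA-restricted.

If the pattern holds across the three runs, record that interferon-gamma roughly doubles recognition and killing of these melanoma lines by this clone, and that the increase is LMP7-dependent.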